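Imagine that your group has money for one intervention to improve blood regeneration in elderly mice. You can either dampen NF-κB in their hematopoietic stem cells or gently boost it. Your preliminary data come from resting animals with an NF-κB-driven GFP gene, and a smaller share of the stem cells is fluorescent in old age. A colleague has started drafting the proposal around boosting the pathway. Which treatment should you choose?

You cannot choose yet, because the pathway may already be overactive. When positives are rare, their fraction is roughly the rate of detectable activation divided by the sum of two rates: GFP loss and the excess exit of activated cells. Faint, persistent signaling may add nothing to the numerator. Differentiation of strongly activated old cells would enlarge the denominator.

So let the cells' own molecules set your direction. In fresh marrow, measure p65 phosphorylation at Ser536 in pooled lineage-negative, Sca-1+, c-Kit+ cells. In the stem cells, measure Il6 transcripts and surface IL-6R and TLR4. If these rise with age, dampening is the hypothesis to test. You have a shortfall to correct only if they drop.

Then ask two questions about the reporter. Can old cells still turn it on? Compare eight hours with and without LPS plus Pam3CSK4. Do green stem cells lose self-renewal? Grow positives and negatives in methylcellulose, replate equal numbers after twelve days, and see whether the positives lag further behind in old animals.

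Two yeses support exit, although that explanation comes from a single line and needs fate tracing.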